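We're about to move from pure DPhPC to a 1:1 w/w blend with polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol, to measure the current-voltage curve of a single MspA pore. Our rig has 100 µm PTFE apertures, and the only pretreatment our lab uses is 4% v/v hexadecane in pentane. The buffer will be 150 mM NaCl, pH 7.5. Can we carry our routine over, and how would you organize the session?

Yes, carry it over. This blend does have a sealing problem when the aperture is treated with 1:1 hexadecane/silicone oil at 2% v/v in pentane, a recipe that works for pure DPhPC. Your lab uses only 4% hexadecane, which seals the hybrid well enough for single-pore recording. The mixture's trouble might come from silicone or from too little hexadecane, and neither applies to you. Your polymer, ratio, aperture and buffer also match the conditions where your pretreatment is known to work.

I would run the session like this.

1. Dissolve the 1:1 w/w blend in pentane at a total of 5 mg/mL.
2. Clean and assemble the chamber and film in your normal way.
3. Place one drop of your 4% hexadecane solution on the aperture, and give the pentane about two minutes to evaporate.
4. Add buffer, spread the blend on both surfaces, let the solvent evaporate and raise the levels to form the bilayer.
5. Zero the electrode offset and measure the leak. A useful target is below 0.1 nS, which is 10 pA at 100 mV.
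6. Check that the capacitance fits a bilayer, since a plug of oil also passes very little current. Re-form any membrane that fails either check.
7. Record the bare membrane at the voltages you intend to use.
8. Add a little MspA and wait for one insertion step, then exchange the buffer gently to limit further insertions.
9. Repeat the voltage series, subtract the bare-membrane current, and plot the open-pore current against voltage. Repeat with independent pores to see how much they vary.

If an occasional membrane breaks or leaks, make another as you would with lipid. There is no need to compare oils or introduce special cleaning. Go ahead with the pretreatment you already have.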